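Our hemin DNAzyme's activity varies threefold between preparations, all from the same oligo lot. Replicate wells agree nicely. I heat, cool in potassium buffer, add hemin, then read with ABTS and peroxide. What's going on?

Most likely, each preparation folds into a different mixture of quadruplex forms. Parallel folds are usually much more active with hemin, and their share depends on strand concentration and cooling rate. Your tight replicates point to something shared across a preparation or day.

- To standardise folding, always anneal at the same concentration, say 2 µM, with fixed KCl. Use a thermocycler for five minutes at 95 °C, cool at 1 °C per minute, and keep the wait before use constant.
- Hemin is the next suspect, because it aggregates in water and sticks to plastic. Freeze single-use DMSO aliquots in the dark, dilute freshly into buffer with 0.01 to 0.05% Triton X-100, and allow 30 to 60 minutes with the DNA.
- Peroxide and ABTS deteriorate. Make both fresh, and check the peroxide at 240 nm using an extinction coefficient of 43.6 per molar per centimetre.

To tell these apart, assay three independent anneals on one plate with shared reagents, and test one of them with three separate hemin dilutions. Whichever set scatters identifies the step. If neither does, look at substrate age, pH and temperature between days. Compare initial rates, since peroxide destroys hemin and makes endpoints misleading.

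If the anneals still differ, compare their CD spectra and A260, then make one large batch as a reference for every plate.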